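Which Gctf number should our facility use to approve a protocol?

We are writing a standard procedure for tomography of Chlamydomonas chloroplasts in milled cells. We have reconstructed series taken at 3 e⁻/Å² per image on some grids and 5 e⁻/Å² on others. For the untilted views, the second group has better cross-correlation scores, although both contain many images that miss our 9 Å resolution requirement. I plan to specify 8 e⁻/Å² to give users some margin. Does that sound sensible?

Use the fitted resolution, since that is your requirement, and put a thickness specification in the procedure. The score expresses confidence in the fit and climbs with exposure. The resolution limit of untilted lamella images stays roughly flat from 1 to 9 e⁻/Å², so your users would probably get impressive scores and fail about as often.

What that limit does follow is local thickness. A likely explanation is that different depths sit at different defocus, blurring the fine rings however many electrons you collect.

Measure the slab in each reconstruction, then plot against it the Gctf resolution of the view perpendicular to the lamella. Colour the points by exposure so that you compare doses at equal thickness. Find where the trend crosses 9 Å, and ask users to mill below that value or choose areas that already qualify.

The supporting evidence is correlational and comes from one cell type, so verify on your next algal grids that thinner areas pass more often. Apply this criterion to untilted views only, because high tilts may respond differently to dose.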